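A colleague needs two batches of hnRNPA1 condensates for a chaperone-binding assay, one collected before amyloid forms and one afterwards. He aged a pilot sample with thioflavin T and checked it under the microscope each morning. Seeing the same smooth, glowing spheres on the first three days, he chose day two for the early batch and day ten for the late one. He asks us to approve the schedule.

Most people would choose collection times from the droplets' appearance, as he did. However, condensates can remain smooth and seem equally fluorescent throughout amyloid formation. His day-two batch could already be rich in fibrils. He would then compare two converted samples and might wrongly conclude that the chaperone has no preference.

The schedule should come from a bulk fluorescence curve. He should repeat the pilot in a sealed plate with 10–20 µM dye, reading whole wells four times an hour from mixing. After blank subtraction, a clear rise is normalised as f = (F − F0)/(Fplateau − F0), using fresh condensates for F0. The half-time, at f = 0.5, locates the transition, and independent preparations show how much it varies.

He should collect the early batch well before that time, while the curve is at baseline, and the late batch on the plateau. Vessel, temperature and agitation must match the pilot. We can approve once negative-stain electron microscopy shows unbranched fibrils only in the late material, including when it is aged without dye. Droplet brightening should play no part in accepting either batch.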